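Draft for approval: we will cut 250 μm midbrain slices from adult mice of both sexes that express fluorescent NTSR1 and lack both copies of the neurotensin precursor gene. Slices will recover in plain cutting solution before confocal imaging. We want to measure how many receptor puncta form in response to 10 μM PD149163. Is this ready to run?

Comments: An agonist is being applied to freshly cut tissue, so I asked whether the tissue could get there first. A preparation that doses itself starts with a raised baseline and has less response left to give. In ordinary midbrain slices, cutting probably releases neurotensin and sends NTSR1 inward early, which is why they are held in antagonist.

That requires a store of peptide. These mice make neither neurotensin nor neuromedin N, which comes from the same precursor, so there is none to release. Keep the plain recovery.

1. Recover for 30 minutes at 33 °C, then hold at room temperature.
2. Take a baseline stack in carbogenated ACSF at 31–34 °C.
3. Apply agonist and image every 15 minutes for an hour, alongside the usual untreated slices.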